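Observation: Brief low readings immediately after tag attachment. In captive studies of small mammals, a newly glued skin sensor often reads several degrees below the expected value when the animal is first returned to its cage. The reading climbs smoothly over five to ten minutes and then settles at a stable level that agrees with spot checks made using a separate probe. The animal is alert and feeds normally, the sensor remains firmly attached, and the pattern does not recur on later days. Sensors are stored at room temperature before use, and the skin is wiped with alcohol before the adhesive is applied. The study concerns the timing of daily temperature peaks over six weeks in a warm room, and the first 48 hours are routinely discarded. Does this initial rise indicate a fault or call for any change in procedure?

No, this is normal settling, and your procedure can stay as it is. A sensor stored at room temperature starts well below skin temperature, and evaporating alcohol cools the patch it is glued to. The sensor, adhesive and skin then take a few minutes to warm up together, which gives the smooth climb you describe. Handling can also briefly reduce blood flow to the skin and add to the dip.

Your other observations are what you would hope to see from a working sensor. It settles at a value that agrees with an independent probe, stays firmly attached and does not repeat the pattern, while the animal is alert and feeding. A faulty or poorly attached sensor would tend to give a lasting offset, abrupt jumps or readings that follow room temperature.

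The rise also has no bearing on your results. It is over within ten minutes, and you already discard the first 48 hours, so none of it reaches the analysis of daily peak timing. There is no need to prewarm the sensors, drop the alcohol wipe, apply a correction or lengthen the exclusion period. For the methods, it is enough to say that readings stabilised within ten minutes of attachment, agreed with probe measurements and were analysed from 48 hours onwards.

Over six weeks, the more likely nuisance is the adhesive gradually lifting as fur regrows, so look at the edges during routine checks. If a trace later becomes noisier or drifts towards room temperature, compare it with the probe and reattach the sensor if it has loosened. Note the time when you do, so that the same brief dip and any disturbance from handling can be excluded. Otherwise, carry on with the study as planned.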